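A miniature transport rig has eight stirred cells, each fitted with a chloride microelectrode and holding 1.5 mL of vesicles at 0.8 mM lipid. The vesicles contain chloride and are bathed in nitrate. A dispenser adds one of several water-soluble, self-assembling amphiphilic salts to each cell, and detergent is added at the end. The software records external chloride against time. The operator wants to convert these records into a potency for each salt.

Begin with the signal. Fractional release is E = (Cₜ − C₀)/(Cfinal − C₀), where C is external chloride concentration. After blank subtraction, E depends both on how much active compound reaches the bilayer and on how well it transports.

It follows that E ≈ 0 cannot distinguish failed delivery from inability to transport. Self-associating salts can give no signal from water despite being active from DMSO, so use 5 mM stocks in neat DMSO, dispensed directly, and repeat any aqueous negative that way.

Next, a dose of x mol% requires (x/100)LV moles, for lipid concentration L and cell volume V. Dividing by stock concentration S gives the aliquot, v = xLV/(100S), which is 24 µL at 10 mol%. Because S can influence aggregation, increase only v, as far as matched solvent blanks permit. A Hill fit at 270 seconds locates E = 0.5.

This argument cannot predict the best solvent. Evidence is narrow and conflicting, and 95:5 water/ethanol can equal DMSO in pH-gradient assays, for reasons still unclear. Compare both with water in parallel cells sharing one dose and vesicle batch, and report the solvent and S.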